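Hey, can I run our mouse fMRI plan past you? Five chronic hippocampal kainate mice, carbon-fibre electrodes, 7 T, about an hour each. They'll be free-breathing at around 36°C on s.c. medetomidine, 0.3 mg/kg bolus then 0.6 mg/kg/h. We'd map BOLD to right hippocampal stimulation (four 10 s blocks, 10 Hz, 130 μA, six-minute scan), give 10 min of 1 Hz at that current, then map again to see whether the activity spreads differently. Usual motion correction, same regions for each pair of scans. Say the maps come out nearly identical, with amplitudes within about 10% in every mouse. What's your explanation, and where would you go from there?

My first thought is that BOLD mapping under sedation was largely worked out in healthy rodents, and it relies on stable physiology and vessels that follow neural activity. A kainate hippocampus has neuronal loss, gliosis and altered vessels, so could it hide a change? That would matter if responses were absent or stuck at a ceiling. But each mouse is its own control, the lesion won't change in an hour, and spread is also read in less damaged regions downstream. With clear responses, I doubt the tissue explains the null, although a strong 10 Hz train could override a subtle shift in threshold.

I also wonder about drift in sedation or heart rate, since the second scan always comes later. That would be a serious alternative if the maps differed. To produce matching maps, though, drift would have to cancel the 1 Hz effect across regions, to within about 10%, in all five mice. With a continuous infusion, controlled temperature and scans only minutes apart, I find that unlikely.

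So I'd take the result at face value: ten minutes of 1 Hz at 130 μA leaves no large, lasting change in the spread of this evoked response under medetomidine. That doesn't tell me whether 1 Hz suppresses spontaneous seizures, or acts only while it is running. I'd first compare the four blocks individually, in case an early effect faded and was averaged away. Next I'd probe during ongoing 1 Hz, add weaker test currents, and try longer conditioning, such as 30 to 60 minutes, with a time-matched sham for those longer sessions. Alongside that, I'd record hippocampal field potentials for afterdischarges and test the same 1 Hz protocol against spontaneous seizures in awake mice.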